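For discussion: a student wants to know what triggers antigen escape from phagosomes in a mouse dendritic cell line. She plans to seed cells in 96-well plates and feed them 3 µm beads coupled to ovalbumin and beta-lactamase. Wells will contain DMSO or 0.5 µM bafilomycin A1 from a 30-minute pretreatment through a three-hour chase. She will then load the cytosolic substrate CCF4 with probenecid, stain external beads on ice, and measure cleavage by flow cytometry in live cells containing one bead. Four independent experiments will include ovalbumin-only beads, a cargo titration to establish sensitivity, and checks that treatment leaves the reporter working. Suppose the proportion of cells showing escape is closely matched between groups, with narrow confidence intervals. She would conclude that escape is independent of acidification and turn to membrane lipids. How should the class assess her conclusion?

CCF4 cleavage reports active beta-lactamase in the cytosol. The signal depends on both how much enzyme survives the phagosome and how much crosses its membrane, and it says nothing directly about phagosomal pH.

Several explanations for a misleading match can be set aside. Selecting live cells with one internal bead controls for altered uptake and leakage in dying cells. Ovalbumin-only beads reveal cleavage unrelated to the delivered enzyme. The titration should expose a floor or ceiling in the response, and the reporter checks address drug effects on dye loading or cleavage. Bafilomycin might preserve cargo from proteolysis and so offset reduced escape, but a close match in a sensitive assay would require those effects to cancel rather neatly. That is possible, though not the leading concern.

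The larger gap is that nothing shows the two groups actually differed in acidity. If the drug had failed to change phagosomal pH, every listed control could pass and escape would match, with equally narrow intervals. The dose is generous and exposure continues through the chase, so sound bafilomycin should inhibit the proton pump. However, the activity of this stock is untested, and dendritic cells can keep phagosomes near neutrality through oxidase activity and limited pumping. In this line, the drug might have had little acidification to prevent. Alternatively, residual acidification might suffice to trigger escape, though results on this differ between laboratories. Showing that the reporter tolerates treatment distinguishes none of these possibilities.

The class should regard her conclusion as plausible but at real risk of resting on a manipulation that changed little. One addition is needed: measure phagosomal pH in both groups through the chase and substrate loading, using the same beads carrying a calibrated ratiometric indicator. If control phagosomes acidify and treated ones stay near neutral, she can be fairly confident that escape of this cargo does not require acidification in these cells, and turning to membrane lipids would then be reasonable.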